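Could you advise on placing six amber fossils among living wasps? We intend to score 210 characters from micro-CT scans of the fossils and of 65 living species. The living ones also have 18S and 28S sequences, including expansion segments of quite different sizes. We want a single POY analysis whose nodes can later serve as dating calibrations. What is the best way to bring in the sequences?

You want one source of evidence to provide a framework for another, yet the first has no settled form until it is aligned. Anything left adjustable during a joint fit can be pulled toward whatever else is being fitted, and so loses some of its independence.

Your fossils require morphology to be in the search. If the genes enter as whole unaligned fragments, that morphology also helps decide which nucleotides correspond among the living wasps. Equal costs don't prevent this. The backbone may drift toward the anatomical tree with the molecular dissent hidden, and you could attach fossil ages to groups that the genes would otherwise contradict.

Use secondary structure to lock down as much homology as it justifies. Fit the sequences to templates within families and then across them, folding unclear stretches with RNAalifold. Check stems for compensatory substitutions, since any mistake you fix will stay fixed. Load the confident regions with the prealigned option, equal costs and gaps as a fifth state.

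Within the expansion segments, give each ambiguous region its own unaligned fragment and separate insertions belonging to different helices. Score a helix's presence as one character, omitting the bases of novel helices that have no counterparts. Then add morphology, fossils included, at weight one.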